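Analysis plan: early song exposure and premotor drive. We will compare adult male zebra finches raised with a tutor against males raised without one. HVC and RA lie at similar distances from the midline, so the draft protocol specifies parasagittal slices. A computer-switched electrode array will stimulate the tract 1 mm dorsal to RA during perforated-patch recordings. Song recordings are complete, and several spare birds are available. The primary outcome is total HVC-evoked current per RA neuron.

We will settle slice geometry first. Axons can leave the plane their nuclei share, and fibers severed between electrode and cell contribute no evoked current. In spare birds, one hemisphere will be cut flat and the other on a 26° ramp, medial face on the slope and dorsal edge downhill. Larger maximal currents with similar single-fiber currents will indicate better preservation. Because this angle rests on one laboratory's unquantified observation, we will check direction and neighboring angles if it fails. Both rearing groups will then receive the same cut, and totals will be reported as lower bounds.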